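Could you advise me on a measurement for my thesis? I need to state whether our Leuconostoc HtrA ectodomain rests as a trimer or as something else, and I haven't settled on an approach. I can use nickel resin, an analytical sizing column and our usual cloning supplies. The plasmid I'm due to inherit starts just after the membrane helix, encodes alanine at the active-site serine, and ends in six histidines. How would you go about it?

I'd begin with the gap between what your thesis will describe and what that plasmid makes. You want a property of a functioning enzyme, and you are inheriting a silenced copy. Even a small change can affect how a protein behaves as a whole, and with only the copy in hand you'd have no way to notice.

The alanine is there to stop the protease eating itself, but it can also raise the subunit count. One Gram-positive ectodomain is monomeric with its serine and mainly hexameric without it. Yours may or may not do that, but you risk devoting a chapter to an assembly peculiar to the mutant. Someone may suggest unfolding it to wash out host peptides. We don't know that peptides are responsible, and washing can't undo a mutation.

So put the serine back, change nothing else, and let the wild type decide the resting state. Don't assume that it will destroy itself, since several such ectodomains purify intact. They run as monomers, too, so I would drop the trimer as your starting expectation.

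Purify both versions natively over nickel and the sizing column, saving every peak. Make sure that the wild type is full length by SDS-PAGE and digests β-casein (10 µM each, 37°C). Then calibrate the column, inject each protein at 10, 50 and 200 µM without substrate, and divide apparent mass by sequence mass. A flexible monomer can give about 1.2, and anything ambiguous needs light scattering. Put the wild-type result in your thesis as the resting state, with the mutant beside it for comparison.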